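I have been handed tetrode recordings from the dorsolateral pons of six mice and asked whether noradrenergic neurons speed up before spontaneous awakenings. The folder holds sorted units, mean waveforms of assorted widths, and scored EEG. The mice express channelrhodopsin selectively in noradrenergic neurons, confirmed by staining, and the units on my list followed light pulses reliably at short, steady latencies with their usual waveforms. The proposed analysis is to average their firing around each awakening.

My first question is whether I can trust the list. I would worry if someone had built it by picking broad or notched spikes. An ordinary spike can be broad simply because all its phases are slow, and a noradrenergic one may have no notch. With only shapes and locations to go on, I would look for a late trough, meaning an onset-to-trough time more than roughly 1.7 times the onset-to-zero-crossing time, and calibrate that boundary for these electrodes.

But these units were chosen by their direct response to light, and only noradrenergic neurons carry the opsin. Width played no part in the selection. Adding a waveform cutoff now could only discard cells already identified by stronger evidence.

So I will use the list as it stands. I will align each unit's spikes to the awakenings, bin them, and compare the last few seconds of sleep with an earlier stretch of the same sleep state. Then I will summarize the change by unit and by mouse.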